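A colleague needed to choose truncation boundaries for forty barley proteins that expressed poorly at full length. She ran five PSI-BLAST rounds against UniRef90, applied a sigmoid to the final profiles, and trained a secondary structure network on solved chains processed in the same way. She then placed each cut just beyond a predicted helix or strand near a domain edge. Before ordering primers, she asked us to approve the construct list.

Our review recommends rebuilding the inputs before ordering. These cuts depend on where individual helices and strands end, and a fifth-round profile may describe that less well than an early one. Repeated searching adds remote homologs whose local structure can differ, probably weakening the information about the query. The cost can be a few points of per-residue accuracy.

She should rerun both training and barley sequences at full length with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, retaining thousands of hits and saving through `-out_ascii_pssm`. After verifying that both profiles exist, she should concatenate their log-odds into 40 columns, append the one-hot sequence, and retrain. Where a search converges early, the first profile fills both blocks. Retaining round one is the important change. Removing the sigmoid, which compresses strong scores, may add a little.

Not every lab sees this advantage, so she should compare old and new inputs on validation chains across several seeds. She can then redraw the boundaries with the stronger model and order alternative constructs wherever the two disagree. Expression will still need testing at the bench.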